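A stem cell biologist would naturally assume that omitting the growth factor BMP4 gives no germ-cell precursors. I've been reading that some rhinoceros cells do best without it in the second culture stage, possibly because the first stage provides enough. The apparent negative control can be the most productive dish. What I take from this is that "none added" says little about what a system already has.

Now for my own job.

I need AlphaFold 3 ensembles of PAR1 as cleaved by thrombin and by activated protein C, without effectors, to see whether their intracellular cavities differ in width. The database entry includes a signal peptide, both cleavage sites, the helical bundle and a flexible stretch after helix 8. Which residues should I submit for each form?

I too am defining a condition by what I leave out. If an equivalent comes along anyway, I'll see a response and call it the resting state. My counterpart of that first culture stage is the flexible tail, which the predictor can push into the effector cavity. That probably favours opening, and could blur a difference between the forms.

Unlike the earlier BMP4 dose, this source can simply be dropped, provided I do it before prediction. Hiding low-confidence coordinates afterwards would leave the helices where they were. I'll start each form at its cleavage site, end both at the same residue just past helix 8, and generate 100 models apiece. Before interpreting widths, I'll check that helix 8 folds and that a slightly different cut gives similar results.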